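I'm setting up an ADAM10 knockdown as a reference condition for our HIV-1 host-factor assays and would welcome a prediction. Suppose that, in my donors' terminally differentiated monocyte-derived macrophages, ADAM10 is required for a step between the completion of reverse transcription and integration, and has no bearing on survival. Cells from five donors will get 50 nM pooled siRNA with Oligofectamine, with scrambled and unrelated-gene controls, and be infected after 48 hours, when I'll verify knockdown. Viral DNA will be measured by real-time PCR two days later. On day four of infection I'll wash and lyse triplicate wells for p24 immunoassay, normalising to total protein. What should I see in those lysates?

I start with what the immunoassay detects, which is capsid protein, whether newly made or carried in. Substantial new Gag synthesis needs an integrated provirus, so a block before integration should reduce it. Macrophages do retain inoculum in compartments that washing misses, and if that dominated, all wells would look alike. By day four, though, new synthesis in productively infected controls should comfortably exceed it. I'd include a reverse transcriptase inhibitor well to define that floor.

Could ADAM10 return too soon? It would have to recover within roughly the first two or three days of infection to rescue much p24 by harvest. These cells don't dilute siRNA by dividing, and silencing commonly lasts a week or more, so I doubt it. With survival unaffected, total protein should be a fair denominator.

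I therefore expect clearly less p24 per milligram of protein in ADAM10 knockdown lysates than in either control, with the size of the drop depending on knockdown depth and donor. It should stay above zero because some cells escape silencing and some inoculum persists. The day-two PCR should show roughly normal late reverse transcripts, but less integrated DNA if assayed specifically. If ADAM10 were dispensable, p24 would match the controls.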